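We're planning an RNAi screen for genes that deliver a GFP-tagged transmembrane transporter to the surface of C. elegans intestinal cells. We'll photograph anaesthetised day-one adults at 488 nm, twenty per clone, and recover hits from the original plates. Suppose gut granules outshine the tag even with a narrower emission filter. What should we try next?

Both your attempts keep the animal alive, although you only need its tag to stay visible and in place. A small, firmly held feature often outlasts treatment that wrecks its surroundings. Collagen IV, for example, remains prominent in mass spectra after digestion with a collagen-cutting enzyme, probably because its resistant ends supply the signal.

Your transporter is held in a membrane, so ruling out harsh treatment could cost you hits hidden behind the granules. As it happens, brief fixation in 95°C water nearly abolishes gut autofluorescence at 488 and 561 nm, while membrane-anchored reporters generally keep their brightness and position. Nobody knows why.

Rinse the worms in S medium without levamisole, add about 1 ml of 95°C water to a minimal volume, and cool promptly. Try a few seconds to a minute, taking the shortest exposure that clears the granules. Before screening, compare fixed and live siblings, tagged and untagged, at identical settings. Confirm every hit live too, because heat rounds the gut lumen, and soluble, peripheral membrane, nuclear interior and mitochondrial signals preserve poorly, so misrouted protein might not be shown faithfully.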